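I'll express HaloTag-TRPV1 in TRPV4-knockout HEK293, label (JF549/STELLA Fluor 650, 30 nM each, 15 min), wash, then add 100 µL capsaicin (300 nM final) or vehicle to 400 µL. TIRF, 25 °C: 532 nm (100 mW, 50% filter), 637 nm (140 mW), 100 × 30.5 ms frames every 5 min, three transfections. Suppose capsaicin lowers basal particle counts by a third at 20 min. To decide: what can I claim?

Claim that 300 nM capsaicin reduces detectable TRPV1 particles at the basal membrane by about a third within 20 minutes at 25 °C, consistent with agonist-induced internalization. Quote the reduction relative to time-matched vehicle.

Could bleaching produce the drop? Each movie lasts about 3 seconds, so five time points total roughly 15 seconds of illumination. Some dye will bleach, but these are photostable labels and vehicle cells get the same exposure. Likewise, any mechanical stimulus from adding 100 µL to 400 µL is brief and occurs in both groups. Either effect could lower both curves, but neither would be expected to open a gap between capsaicin and vehicle, so the existing control covers them.

Count particles per unit area in the first frames of each movie, normalize each cell to its own value before addition, and plot both time courses. Treat the three transfections as the independent replicates, showing the capsaicin-to-vehicle ratio for each. Report spot intensities from the same movies, since merging into clusters gives fewer, brighter spots, whereas departure also reduces their summed signal.

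TIRF sees only the first 100–200 nm or so above the glass, so the measurement is loss of particles from that zone and does not identify an uptake route. Suitable wording is: "Capsaicin reduced basal-membrane TRPV1 particle density by approximately one third relative to vehicle, consistent with endocytosis."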